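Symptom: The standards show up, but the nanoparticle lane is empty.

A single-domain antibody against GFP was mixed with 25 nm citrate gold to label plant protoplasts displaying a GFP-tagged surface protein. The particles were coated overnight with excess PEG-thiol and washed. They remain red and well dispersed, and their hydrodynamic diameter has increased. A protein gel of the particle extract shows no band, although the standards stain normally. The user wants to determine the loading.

Likely cause: The antibody may really be gone. Protein held only by adsorption can drop below detection during prolonged thiol coating and washing, most likely because thiol takes its place. Early addition, spare surface and native cysteines are no guarantee. PEG itself accounts for the size and stability, so simply loading more sample may not help.

Remedy: Rebuild the conjugate with a sulfur-ended tether. The first step is the decisive one, and should let you keep roughly half the input.

1. Combine 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate and the single-domain antibody at 20:1 in HEPES-buffered saline, pH 8.6. Hold overnight at 4 °C.
2. Incubate with fresh gold for two hours at 4 °C. Try 50 antibodies per particle, and reduce this if the gold clumps.
3. Backfill with excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, then spin and wash.
4. Take untethered antibody through the same procedure as a control.
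5. Determine the washed gold concentration at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹.
6. Release the coating with DTT, heat in SDS for 15 minutes at 95 °C, and spin out the gold. Analyze the liquid by fluorescently stained SDS-PAGE beside plain and PEGylated standards, which migrate differently. Allow for about 25 antibodies per particle when loading.
7. Divide the protein mass by its molar mass, then by the moles of particles loaded. For a blank lane, use the weakest visible standard to state an upper limit.

Verification: Findings from different laboratories conflict, and short or dilute thiol exposure may behave differently. Confirm the diagnosis by assaying the liquid above pelleted gold on either side of the backfill. Measure every batch, and test it on protoplasts alongside PEG-only particles, because binding soluble GFP may overstate performance on cells.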